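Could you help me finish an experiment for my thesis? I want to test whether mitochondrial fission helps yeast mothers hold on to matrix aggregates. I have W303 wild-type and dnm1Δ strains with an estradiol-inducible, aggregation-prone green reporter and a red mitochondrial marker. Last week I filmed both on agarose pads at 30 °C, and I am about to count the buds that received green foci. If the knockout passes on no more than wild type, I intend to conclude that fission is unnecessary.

Counts like yours arise from two processes: aggregates gather into fewer bodies, and some of those bodies enter buds. Fission followed by fusion appears to promote gathering. Unfortunately, dnm1Δ cells form nets that also gather aggregates, so normal or improved retention would not justify your conclusion, even after correction for mitochondrial volume.

1. Starting from your knockout, delete FZO1. This tubular strain is your real test. Separately delete MGM1 from the knockout to obtain tubules thought to lack a continuous matrix. Keep dnm1Δ to show what nets do.
2. Image the red channel every ten seconds to verify tubules that never divide.
3. Give estradiol for about 90 minutes, then follow cells for at least as long again, measuring focus number, spread around the centroid, and residence in nets.
4. Count inheriting buds in 150–300 cells per genotype, also stratifying by initial focus number.

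Expect delayed clustering and leakier retention in dnm1Δ fzo1Δ, and almost no clustering with the most inheritance in dnm1Δ mgm1Δ. That pattern would implicate remodeling generally, because both lack fusion too. Mgm1's role in cristae adds further uncertainty.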